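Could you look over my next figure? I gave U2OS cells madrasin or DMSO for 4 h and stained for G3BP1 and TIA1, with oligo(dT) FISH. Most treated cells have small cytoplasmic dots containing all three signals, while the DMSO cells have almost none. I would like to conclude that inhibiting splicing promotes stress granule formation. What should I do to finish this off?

Challenge the pretreated cells with a stressor. Run DMSO and madrasin, each with and without 0.25 mM arsenite for the final 30 min. Splicing inhibition suppresses canonical stress granules, and your present control has none to lose, so it cannot reveal that effect.

Before counting, identify your dots, since your three markers also label other assemblies. Use arsenite granules as the positive control.

1. Co-stain G3BP1 with eIF3b, eIF4B and RPS6, scoring each separately by line profile.
2. Add cycloheximide (100 μg/ml, 30 min), which dissolves canonical granules by trapping mRNA in polysomes.
3. Pretreat with ISRIB (5 μM, 3 h), and blot for phosphorylated and total eIF2α.

Expect madrasin dots to lack the extra markers, resist both drugs and form without increased phosphorylation. Call them "stress-like granules". Judge the tests together, because noncanonical granules can lack eIF3 or bypass eIF2α.

Next, measure granule area and the percentage of positive cells at several pretreatment times, nesting areas within experiments. Confirm with pladienolide B (0.5 μM), which should shrink granules by 6 h and nearly abolish them by 24 h. Also try SF3B1 knockdown, and thapsigargin as another stressor.

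Then test the likely explanation, a shortage of cytoplasmic mRNA. Check that arsenite still induces eIF2α phosphorylation, that cytoplasmic FISH signal falls and that washout restores assembly. Label with ethynyluridine, since blocked transcription also suppresses granules. Transfected mRNA should give a partial rescue, but include transfected cells without arsenite, as mRNA alone can induce granules in up to half of them.

These conditions rest mainly on one cancer cell line, so titrate them in your hands. Madrasin dots have not been shown to result from splicing inhibition. For now, your figure shows only that madrasin induces puncta containing G3BP1, TIA1 and poly(A) RNA.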